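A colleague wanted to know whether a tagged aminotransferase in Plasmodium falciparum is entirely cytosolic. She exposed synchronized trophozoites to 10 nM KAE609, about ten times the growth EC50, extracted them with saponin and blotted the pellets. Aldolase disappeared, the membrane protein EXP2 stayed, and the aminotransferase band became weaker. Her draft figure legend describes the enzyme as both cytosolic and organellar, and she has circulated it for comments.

The legend claims more than this blot can show. A wholly cytosolic enzyme could give the same pattern, because some proteins need much more KAE609 to escape than aldolase does. A dose chosen from growth inhibition may be ten to a hundred times too low.

She should repeat the 2 h treatment with vehicle, 100 nM and 1 µM, and judge by the last. The cells should be 30–34 h trophozoites in normal-sodium medium, and the saponin should be a batch proven to release aldolase only with drug. She should add it straight to 0.05%, wash twice in PBS and blot matched amounts. Any remaining aldolase calls for checking stage and batch before adding more drug.

The retained fraction is the treated aminotransferase/EXP2 ratio over the vehicle ratio. Disappearance at 1 µM supports a cytosolic enzyme. A band that levels off across added doses, with luminal markers preserved, suggests an organellar or membrane-bound pool. Because the evidence for 1 µM is narrow, a known cytosolic form of her enzyme would be a valuable control for full release.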